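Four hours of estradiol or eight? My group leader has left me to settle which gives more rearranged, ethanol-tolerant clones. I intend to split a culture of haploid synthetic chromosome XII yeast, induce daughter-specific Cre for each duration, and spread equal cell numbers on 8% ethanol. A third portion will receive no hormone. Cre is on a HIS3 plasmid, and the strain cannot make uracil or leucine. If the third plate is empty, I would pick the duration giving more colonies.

Many ethanol survivors from this induced haploid have no detectable rearrangement, even when the plate without hormone is empty. PCR reveals changes in only about a quarter, and most of the remainder look unchanged when checked by sequencing. The fuller plate therefore need not hold more of what we want.

Each duration needs its own sample of roughly 20 randomly picked colonies. I'll spot them on ethanol alongside the parent and amplify across their loxPsym sites, where Cre recombines the chromosome. Failure to grow again means a stricter selection. Tolerance and altered bands in nearly all would let me proceed, confirming whatever I save. Plenty of parental bands means sequencing several such clones, chosen blindly. I'll extend the PCR panel if they turn out rearranged, and otherwise use a reporter or genotype each candidate.

For each plate, I'll multiply the count by p + (1 − p)q. Here p is the proportion with altered PCR products, and q is the proportion of sequenced PCR negatives with rearrangements. I'll show counts and intervals, since such samples cannot resolve a small difference.

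For collecting clones afterward, the big gain comes from demanding inherited evidence of Cre activity on the ethanol plate itself. The cassette goes at HO, with URA3 and LEU2 pointing toward one another, stripped of start codons and enclosed by opposed wild-type loxP sites. A promoter and start codon upstream serve URA3 at first and LEU2 after inversion. I'll give 1 µM estradiol, beginning with 8 hours, then allow three days on 8% ethanol without leucine. In our strain, that leaves few colonies, most or all rearranged. I'll genotype the saved ones, and credit a change with tolerance only after backcrossing to map it and rebuilding it in the parent.

I'll choose the duration by corrected yield and use eight hours if the two are indistinguishable.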